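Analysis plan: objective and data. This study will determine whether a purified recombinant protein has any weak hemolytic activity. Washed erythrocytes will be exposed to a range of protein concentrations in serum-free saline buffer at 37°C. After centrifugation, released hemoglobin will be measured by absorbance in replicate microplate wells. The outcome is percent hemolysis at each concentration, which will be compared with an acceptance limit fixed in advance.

A quick subtraction of buffer-only wells could label an active protein nonhemolytic. Those wells lack the protection that protein can give washed cells, so their background may exceed that of the treated wells.

The primary baseline will therefore be bovine serum albumin (BSA) in identical buffer, equimolar with each test dose. Mass-matched controls will be added if molecular weights differ substantially. Test, BSA, buffer-only and complete-lysis wells will share a plate, with samples also taken at time zero.

Absorbances will be converted to percentages using 100 × (A_test − A_BSA) / (A_complete − A_BSA). Equality with buffer will not be accepted as evidence of inactivity.

Because support for this baseline is observational and the usual bias is unknown, we will report buffer-only values and their difference from BSA. A marked rise in BSA wells from time zero will prompt a repeat with fresher cells, shorter incubation or titrated BSA. Small excesses over BSA may reflect weaker protection, so they will count as activity only if they are dose-dependent and confirmed against an inactive mutant or another inert protein.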